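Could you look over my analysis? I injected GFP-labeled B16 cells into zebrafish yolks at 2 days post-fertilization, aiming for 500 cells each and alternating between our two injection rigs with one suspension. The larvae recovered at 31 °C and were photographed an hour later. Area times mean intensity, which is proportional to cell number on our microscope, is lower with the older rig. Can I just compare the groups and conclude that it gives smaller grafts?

A single snapshot can misrepresent growth when grafts have spent days in yolk, where they may expand, stall, or shrink. B16 can rise for three days and then crash at 5 to 6 days post-fertilization, possibly through host immunity. Labs differ, so growth work needs its own daily, two-site pilot.

Your photographs were taken after one hour, before appreciable division or rejection, so they measure delivery. Go ahead and compare mean burden between rigs, with a confidence interval. If it excludes zero difference, conclude that the older setup delivered fewer cells.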